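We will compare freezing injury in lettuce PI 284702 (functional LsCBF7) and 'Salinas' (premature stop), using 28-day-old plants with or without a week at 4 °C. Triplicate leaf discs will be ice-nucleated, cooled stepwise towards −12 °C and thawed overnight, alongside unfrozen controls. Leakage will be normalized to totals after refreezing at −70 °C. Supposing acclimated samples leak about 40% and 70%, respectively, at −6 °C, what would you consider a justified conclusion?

A gap of 40% versus 70% is large for this assay, and the two values fall on either side of the conventional 50% injury point. The first question is whether it reflects freezing damage or simply different leaves.

Lettuce types differ in thickness, texture and growth rate, which can affect ion content, cut-edge damage and diffusion from discs. Normalizing each sample to its own total removes most of the effect of tissue amount and ion content, while your unfrozen controls reveal handling leakage. Ice nucleation also prevents differences in supercooling from posing as tolerance. What remains would have to produce a 30-point gap specifically after freezing, which is unlikely. Similar unfrozen baselines and similar plateaus at the coldest temperatures would settle it.

The second question is what causes the difference. These accessions differ across the genome, so LsCBF7 is inherited alongside many other variants that could affect freezing tolerance. Their combined effect could easily be this large. That leaves the measured difference intact, but limits what you can say about the gene. Your non-acclimated plants help: a gap that appears or widens after the week at 4 °C points to better acclimation, as a functional CBF would predict, whereas an equal gap beforehand points to constitutive tolerance.

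I would conclude that cold-acclimated PI 284702 suffers substantially less membrane injury at −6 °C than 'Salinas' and has more freezing-tolerant leaf tissue under these conditions. Provided baselines are low, its temperature for 50% leakage is somewhat below −6 °C and that of 'Salinas' is above it, which you can quantify from the full curves. The result is consistent with a contribution from functional LsCBF7. Showing that the gene is responsible would take a knockout in PI 284702, complementation of 'Salinas' or, less decisively, near-isogenic lines.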